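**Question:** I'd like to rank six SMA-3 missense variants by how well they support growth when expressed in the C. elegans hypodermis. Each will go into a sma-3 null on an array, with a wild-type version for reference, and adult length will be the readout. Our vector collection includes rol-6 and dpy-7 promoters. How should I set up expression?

**Best answer:** Your whole ranking will depend on one substitute promoter. If it can't make even the normal protein effective, good and bad variants will look alike, however correct the tissue.

Both promoters you list can fail this way with SMA-3, perhaps because collagen transcription comes in molt-linked waves. You could end up calling six working proteins dead.

Start with elt-3. Experience differs across labs, so pilot it beside a collagen driver using wild-type SMA-3 before cloning the variants, and include a native-promoter control. For several lines each, calculate gain as 100 × (transgenic mean / sibling mean − 1). Expect only partial rescue, and check that it leaves room to resolve differences. If a hypodermal construct gives nothing, test pharyngeal myo-2 and marg-1 rescue with and without it before dropping the tissue, since its contribution may emerge only in combination.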